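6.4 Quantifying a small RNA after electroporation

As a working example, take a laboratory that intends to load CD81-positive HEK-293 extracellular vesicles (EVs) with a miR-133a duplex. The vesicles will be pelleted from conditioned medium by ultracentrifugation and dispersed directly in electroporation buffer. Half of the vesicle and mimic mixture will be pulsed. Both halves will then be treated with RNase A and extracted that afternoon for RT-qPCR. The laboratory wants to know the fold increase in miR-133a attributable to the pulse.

The appropriate cleanup depends on what is in the cuvette. When EVs are held on antibody-coated beads, mimic adsorbs to the beads, and a portion withstands both washing and RNase. RT-qPCR registers this portion in pulsed and unpulsed samples alike, so the apparent benefit of the pulse shrinks. Such preparations are blocked with poly(A) carrier RNA before they receive cargo.

Vesicles collected by ultracentrifugation and dispersed in buffer are free EVs. No coated bead enters this procedure at any stage, and that source of background is therefore absent. RNase treatment alone is adequate. Poly(A) should be omitted, since it lowers measured loading in free EVs that are processed without freezing.

The laboratory should proceed as planned. After the pulse and recovery, both halves receive the same RNase A digestion and extraction. For each half, the U6 Cq is subtracted from the miR-133a Cq to give ΔCq. The pulsed ΔCq minus the unpulsed ΔCq gives ΔΔCq, and the fold increase to report is 2^(−ΔΔCq).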